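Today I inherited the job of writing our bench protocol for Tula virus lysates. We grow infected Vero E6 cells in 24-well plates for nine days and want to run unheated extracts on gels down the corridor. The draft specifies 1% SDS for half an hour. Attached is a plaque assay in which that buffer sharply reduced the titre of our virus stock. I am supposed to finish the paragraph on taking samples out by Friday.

That attachment concerns free virus, but my tubes will contain cells. Infected monolayers can remain infectious in unheated SDS, however thoroughly it unfolds proteins. I'll try 30 minutes in 0.5% NP-40, which is milder yet can leave no detectable hantavirus. That rests on little evidence, so I'll lyse our fullest wells in our minimum volume, filter away the detergent and allow at least 7–9 days of outgrowth before immunostained plaque assays. Saline-treated cells and spiked lysate must yield virus. I'll seek approval only if no treated replicate does.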